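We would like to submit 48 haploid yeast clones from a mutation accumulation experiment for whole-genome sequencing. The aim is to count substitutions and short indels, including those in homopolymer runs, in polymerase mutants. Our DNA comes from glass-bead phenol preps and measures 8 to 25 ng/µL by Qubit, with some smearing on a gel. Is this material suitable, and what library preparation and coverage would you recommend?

Yes, this is probably suitable for Illumina sequencing. Bead preps normally smear, and the DNA will be fragmented anyway. It should be fine if most is above a few kilobases, but re-extract samples running mainly below 1 kb.

I would recommend the following:

- Treat with RNase A if you haven't, then bead-purify to remove phenol and elute in 10 mM Tris. Repeat the Qubit and aim for at least 200 ng per clone. Your weakest samples contain 400 ng per 50 µL before cleanup.

- Use PCR-free libraries, because amplification introduces slippage errors in homopolymers. Covaris shearing followed by KAPA HyperPrep works well, and Illumina DNA PCR-Free is a good alternative for lower inputs. Confirm the facility's minimum, and request unique dual indexes and inserts of about 350 to 450 bp.

- Sequence with paired 150 bp reads to about 50-fold nuclear coverage. Although 30-fold is enough for haploid substitutions, extra depth helps with indels because only reads spanning the whole run are informative. Ordering 1 Gb per clone, or about 50 Gb overall, allows for mitochondrial DNA, plasmid and uneven pooling.

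- Include the starting strain for each genotype, prepared identically and ideally sequenced to 100-fold, to remove existing variants and measure background slippage.

If a few samples fall short, regrow them from frozen stocks so that all can use the same method. If amplification is unavoidable, use about four to six high-fidelity cycles throughout and expect noisier calls in long runs.

For analysis, call all clones jointly as haploids, starting with filters of at least ten reads and 80 to 90% support. Assess homopolymers separately against the other clones, since stutter can push real indels below that cutoff, particularly in runs beyond 10 to 12 bases. Calculate rates using only callable sites. Also look for clones with many variants near 50%, because haploid lines can diploidise during propagation and these filters would discard their later mutations.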